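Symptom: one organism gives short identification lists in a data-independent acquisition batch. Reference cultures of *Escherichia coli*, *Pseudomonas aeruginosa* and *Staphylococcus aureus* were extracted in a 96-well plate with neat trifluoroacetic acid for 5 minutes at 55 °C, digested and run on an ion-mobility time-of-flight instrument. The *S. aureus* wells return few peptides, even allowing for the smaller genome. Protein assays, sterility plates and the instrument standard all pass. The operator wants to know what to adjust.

Suspect the extraction before changing isolation windows or gradients. Brief acid treatment can cost *S. aureus* around two-thirds of its peptide identifications while working well for neighbouring species. Killing and bulk yield can both look normal, so those checks do not clear it.

To fix it, prepare fresh pellets of about 2 OD units in 500 µL of 2% SDS and heat at 95 °C for 10 minutes. Disrupt with 0.1 mm silica beads in three 45-second bursts at 6.5 m/s, separated by 90-second pauses. Spin at 10,000 × g for 5 minutes, then take the supernatant through SP3 magnetic-bead cleanup and digestion. Validate inactivation independently.

To confirm the diagnosis, process a single culture both ways in triplicate. Keep peptide load and acquisition constant, disable match-between-runs, and count fully cleaved peptides and proteins with at least two peptides. This matters because the size of the deficit is poorly established across strains and growth conditions.

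Avoid simply heating the acid harder. Beyond 2 minutes at 85 °C, hydrolysis becomes substantial.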